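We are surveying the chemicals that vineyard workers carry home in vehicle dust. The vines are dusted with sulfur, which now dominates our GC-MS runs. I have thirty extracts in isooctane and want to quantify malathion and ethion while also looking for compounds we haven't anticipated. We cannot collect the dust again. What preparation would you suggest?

Make coarse copper granules your first choice, and try them on pooled extract before committing the samples. You may read that copper attacks both pesticides, but that advice derives from fine powder. Granules generally spare more than four-fifths in solvent, even overnight in the cold. The supposedly mild alternative, tetrabutylammonium sulfite, can halve some compounds, and with unknowns you would never notice.

Start with high-purity 10–40 mesh metal and brighten it in concentrated HCl. Follow with three changes of ultrapure water, three of methanol and three of dichloromethane. Dose by the half-teaspoon, stopping when added granules no longer change color. Store overnight under refrigeration, then dose again if there is new discoloration.

These expectations rest on limited solvent evidence, and granules can lose some compounds too. Spike the pool in triplicate and calculate 100 × treated/untreated response, correcting for native content and normalizing to an internal standard introduced after treatment. Check m/z 64 and 256 for leftover sulfur, and consult a treated blank before attributing any plasticizer to the dust.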